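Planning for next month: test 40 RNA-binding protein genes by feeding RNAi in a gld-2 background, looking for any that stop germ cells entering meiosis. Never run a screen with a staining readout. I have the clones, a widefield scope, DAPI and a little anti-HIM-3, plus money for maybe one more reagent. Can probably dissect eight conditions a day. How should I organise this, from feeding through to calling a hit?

I'd screen by DAPI and save the HIM-3 for candidates. GLD-2 acts in parallel with GLD-1, so losing both pathways gives a tumorous germline that is easy to see. Spend the money on a phospho-specific SUN-1 antibody (pSUN-1) as an independent entry marker. HIM-3 can be undetectable despite entry, as in gld-1 gls-1 mutants, so check for this in your candidates.

1. Pilot empty vector and gld-1 RNAi in your gld-2 strain, and start only when gld-1 reliably gives tumours. Expect some entry even in these. Because gld-2 homozygotes are sterile, maintain a balanced stock, ideally GFP-marked. Sequence your clones meanwhile.
2. Seed overnight cultures on NGM with 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature.
3. Feed heterozygous L4s at 20°C, transfer them to fresh RNAi plates after 24 hours, and pick homozygous L4 progeny from those. Dissect a day later. For clones that kill embryos or arrest larvae, feed from L1 instead.
4. Run six genes plus both controls daily, staggering the feeding to match. That makes seven dissection days, leaving time for repeats. Dissect about 20 worms per condition to get 20 scorable arms.
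5. Score coded slides for crescents, pachytene nuclei, rows from the tip to the first crescents, and mitotic figures along the arm. Record tiny germlines separately. Proximal mitoses alone don't count, since cells can enter meiosis and then revert, even in gld-2 alone.
6. Set your threshold beforehand. I'd retest anything with absent or clearly delayed entry in at least 20% of arms, provided empty vector is near zero.
7. Repeat candidates twice with HIM-3 and pSUN-1, including N2 on the same RNAi to test dependence on gld-2. Using 20 µl under Parafilm stretches the antibody. If you can borrow EdU reagents, a 30 minute feed or soak confirms that cells keep cycling.

Call a hit when cycling nuclei reproducibly extend well beyond the normal progenitor zone, with meiotic morphology and both markers lost or delayed. A band of crescents with nuclear envelope pSUN-1 means entry even without HIM-3, but isolated stained nuclei may just be dividing. Confirm the best with a mutant or a non-overlapping clone, and treat negatives cautiously because knockdown varies.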